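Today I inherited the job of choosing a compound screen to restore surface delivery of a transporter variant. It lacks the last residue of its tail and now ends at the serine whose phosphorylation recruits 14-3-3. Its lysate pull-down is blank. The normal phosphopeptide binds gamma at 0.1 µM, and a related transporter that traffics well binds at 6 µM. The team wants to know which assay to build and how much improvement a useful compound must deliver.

The obvious first move is to assume a Kd of hundreds of micromolar and screen for compounds that tighten phosphopeptide binding. But I would be inferring that Kd from a pull-down, which also depends on kinases and phosphatases. I could end up optimising an interaction that is already strong enough.

Occupancy is roughly f × P/(Kd + P), where f is the phosphorylated fraction and P is the concentration of excess 14-3-3. The missing residue can affect both f and Kd, so I need each before choosing.

1. I will estimate from the parent. A 3- to 25-fold penalty gives 0.3 to 2.5 µM, which is tighter than the working relative throughout. This matters most for the decision, but the multiplier rests on few tails and needs testing.

2. I will titrate 10 nM labelled synthetic phosphopeptide with gamma from 1 nM to 100 µM. Parent, variant and relative will run together with unphosphorylated controls. I will fit signal = baseline + amplitude × P/(Kd + P), then add points around each Kd.

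3. I will compare parent and variant in a short kinase reaction, because a long incubation could let a slow substrate catch up.

4. I will estimate f in cells on phosphate-affinity gels, using phosphatase-treated and serine-to-alanine controls to identify the bands.

5. I will calculate occupancy over plausible values of P, taking the relative's occupancy, with its own measured f, as a provisional target.

If the variant binds at least as tightly as the relative but has low f, I will recommend a cellular surface-expression screen with a phosphorylation follow-up. That would also capture benefits from the phosphate itself blocking COPI retrieval. If f is normal and binding is much weaker than the relative's, the peptide screen makes sense. If both look adequate, I will examine other partners first.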